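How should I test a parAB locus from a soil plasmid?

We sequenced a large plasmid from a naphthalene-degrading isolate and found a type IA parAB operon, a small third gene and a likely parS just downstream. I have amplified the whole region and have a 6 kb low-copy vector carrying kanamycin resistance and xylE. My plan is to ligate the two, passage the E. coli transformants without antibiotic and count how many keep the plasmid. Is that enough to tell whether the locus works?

Change the construct first: put a lac operator on each side of the cassette, and put lacIq on the backbone.

Type IA ParB loads at parS and spreads into neighboring DNA, where it can silence genes. On a 6 kb vector, the replication and resistance genes may be within reach, so a working locus can look useless. Terminators do not stop spreading, and spacers are uncertain because ParB can travel several kilobases. Bound LacI serves as a roadblock.

1. Confirm that your strain rapidly loses the empty vector. Otherwise you have nothing to stabilize.
2. Assemble a lac operator, a cloning site, the complete operon with its promoter and third gene, parS, another cloning site and a second operator. Use one symmetric, high-affinity operator per side.
3. Leave the origin, replication genes, kanamycin marker and xylE outside the operators.
4. Add lacIq to the plasmid even if your strain has its own lacI. Do not skip this. With operators alone, a good cassette can vanish from most cells within 20 generations, whereas extra repressor can let the majority keep it.
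5. Leave out IPTG and other lac inducers, which release LacI.
6. Passage three independent cultures without kanamycin. Plate nonselectively at 0, 20 and 40 generations, and divide plasmid-bearing colonies by total colonies. Check your xylE scoring against replica plating.
7. Do this for the empty and cassette-bearing vectors, each with and without lacIq, and measure copy number by qPCR.

Retention above the matched empty vector, at similar copy number, supports partition activity. If that advantage appears only with lacIq, spreading was probably hiding it.

The evidence for this design is narrow, and the blocking is inferred from retention rather than observed directly. The four constructs in step 7 will show whether it helps your locus.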